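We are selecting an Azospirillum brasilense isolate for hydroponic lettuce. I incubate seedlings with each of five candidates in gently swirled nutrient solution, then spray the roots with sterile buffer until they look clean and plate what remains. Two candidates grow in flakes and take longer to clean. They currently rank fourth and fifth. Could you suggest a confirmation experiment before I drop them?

Keep both for now. The flakes on their roots may be biofilm, and spraying until clean gives those isolates the harshest treatment. Your plates count only what survived the spray, and no extraction can recover what went into the waste. Easily detached material may also be how an isolate reaches neighboring roots, so test that ability directly.

1. For each isolate, colonize two groups of at least six similar seedlings for 48 hours. Include a few more for photography.
2. Replace spraying with two slow dips in fresh solution. Stop at two even if flakes remain.
3. Photograph the additional seedlings while submerged and again after dipping. Note which isolates lose much of their coating.
4. Harvest the first group's roots and record their lengths.
5. Transfer each intact, dipped plant from the second group into fresh solution next to a sterile seedling, noting which is which. Add no bacteria. Shake at about 90 rpm for 48 hours, then dip, harvest and measure the newcomer's root.
6. Sonicate each harvested root in 1 mL saline, using a duration at which counts have leveled off. Look under a microscope for surviving clumps, since each yields only one colony.
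7. Plate dilutions. Colony-forming units (CFU) per mm equal colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm), with both volumes in mL.
8. Order the isolates by mean log CFU/mm within each group.

An isolate that leads both lists is your choice. If the lists differ and dipping visibly strips the roots, rely more on the transfer result, remembering that it also suffers some rinsing loss.

Support for this approach comes from derivatives of a single hydroponic Bacillus strain, so your photographs are the check on whether it applies to Azospirillum. If little comes off, direct counts may be enough.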